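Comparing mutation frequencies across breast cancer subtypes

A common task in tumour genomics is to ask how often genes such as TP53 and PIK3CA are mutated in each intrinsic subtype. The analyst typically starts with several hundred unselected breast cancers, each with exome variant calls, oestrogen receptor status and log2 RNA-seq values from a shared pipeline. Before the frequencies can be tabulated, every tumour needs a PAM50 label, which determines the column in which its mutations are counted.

Classify twice, centring the second pass on an equally weighted average of subtype means. First label the entire cohort using conventional subset medians. Then, from all tumours, compute reference(g) = [mean(g,1) + … + mean(g,K)] / K for gene g across K subtypes, dropping Normal-like if sparse. Subtract this from the uncentred log2 values and reassign by highest Spearman correlation.

One pass falls short because near ties between centroids are common. Even large, receptor-matched random subsets move around 5% of tumours, with their mutations, between columns on rerunning. The second pass cuts that to around 1%.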